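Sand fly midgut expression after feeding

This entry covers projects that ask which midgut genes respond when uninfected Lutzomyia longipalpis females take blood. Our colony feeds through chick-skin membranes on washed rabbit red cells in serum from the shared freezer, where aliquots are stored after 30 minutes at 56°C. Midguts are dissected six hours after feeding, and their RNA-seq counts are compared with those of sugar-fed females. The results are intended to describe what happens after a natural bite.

The 56°C step disables complement and alters other serum components, so the freezer stock may not provoke the same response as a bite. In Aedes albopictus, heating can shift hundreds of genes. That evidence is limited and may not carry over to sand flies, so measure the effect as follows.

1. Split fresh serum from each rabbit, because separate donors would confound the comparison.
2. Heat half at 56°C for 30 minutes, and keep the rest fresh or promptly frozen. This unheated portion is the essential addition.
3. Check both portions by hemolysis assay, because handling can also destroy complement activity.
4. Mix each 1:1 with the same washed cells, so that only heating differs.
5. Feed both meals and sugar in parallel to avoid day effects. Begin with at least four pools per group, and adjust using pilot variance.
6. Estimate all three contrasts with confidence intervals. Unheated versus sugar best approximates a bite, unheated versus heated isolates heating, and heated versus sugar describes only the processed meal.
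7. Attribute differences to heating, because this design cannot single out complement.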